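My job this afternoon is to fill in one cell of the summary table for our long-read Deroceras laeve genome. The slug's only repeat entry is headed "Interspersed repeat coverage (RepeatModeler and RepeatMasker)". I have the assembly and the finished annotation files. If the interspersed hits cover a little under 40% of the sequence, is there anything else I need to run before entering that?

I should use RepeatMasker's interspersed figure as it stands. I would need more for total repeat content, because this pipeline misses most of the slug's tandem sequence, and Tandem Repeats Finder contributes over a quarter of the assembly on top. But my heading claims only interspersed coverage, and it names the pipeline. A later tandem search would examine what remains after those repeats are hardmasked, so it could not change this cell. I'll divide the bases in interspersed hits by assembly length, enter the percentage, and keep the heading.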